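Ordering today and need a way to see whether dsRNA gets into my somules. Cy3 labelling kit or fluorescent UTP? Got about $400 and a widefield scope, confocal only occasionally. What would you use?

I'd get the Cy3 kit. It labels the same dsRNA you use for knockdown, shows up well on widefield and avoids much of the worms' green autofluorescence. Check that it suits long dsRNA, and confirm the price, as a small kit could take most of your budget.

1. Label about 5 to 10 µg and remove free dye by ethanol precipitation or a spin column.
2. Soak 100 to 200 somules in 50 to 100 µl at about 30 µg/ml, or electroporate as usual.
3. Include untreated worms and a dye-only mock reaction taken through the same cleanup.
4. Wash three or four times and image live at about 2 and 24 hours, in medium without phenol red, using identical exposures.

Score only healthy worms, because dead ones take up label indiscriminately. Signal in the gut lumen or acetabular glands doesn't prove entry into cells, so save your confocal time for a z-stack, and confirm knockdown by qPCR. Even fresh somules seem to swallow dsRNA, so signal after electroporation may come from what's left in the medium. This may vary between labs, so if you pulse, compare worms washed immediately with worms only soaked.

Fluorescent UTP is better if you already transcribe your own RNA and plan to label many batches. Choose Cy3-UTP and mix it with ordinary UTP, as heavy substitution lowers yield. If both are too expensive, a ready-made Cy3 control siRNA is a cheap check on delivery, though it may not behave like long dsRNA.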